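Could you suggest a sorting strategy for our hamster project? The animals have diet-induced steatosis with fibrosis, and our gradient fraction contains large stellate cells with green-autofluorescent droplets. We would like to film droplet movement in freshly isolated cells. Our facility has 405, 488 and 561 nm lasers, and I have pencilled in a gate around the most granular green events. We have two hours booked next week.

Move that gate down. In mice, the most granular green stellate cells mostly come out opaque, without separate droplets, despite looking pure by fluorescence. Hamsters are untested, so begin with a check.

View the green-bright cells on linear side scatter from your 561 nm laser. Sort samples of the medium and high bands, and inspect 100–200 cells apiece by phase contrast and fluorescence. If opaque cells dominate higher up, cap scatter there and collect the medium band. Plan on only about half being intact, and film those the same day.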